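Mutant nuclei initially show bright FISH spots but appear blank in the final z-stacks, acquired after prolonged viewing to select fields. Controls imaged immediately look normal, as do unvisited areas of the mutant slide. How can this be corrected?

This is photobleaching during field selection, so the fix is to choose fields without exciting the FISH dye. The spots were there initially and survive in unvisited areas, which means the hybridization worked and you can probably collect the data from the same slide.

- Select fresh fields well away from those already viewed, since the illuminated area can extend beyond the camera frame. Use transmitted light or brief, dim DAPI snapshots, bearing in mind that UV can also bleach the probe.
- Save the positions and acquire them automatically, with the light off between exposures. Choosing by DAPI also avoids a bias towards nuclei with bright spots.
- Set the exposure and stack depth on a spare field. Use the lowest light dose that clearly separates spots from background, with steps of about 0.3 µm for an oil objective. Binning helps if you can spare the resolution.
- Acquire the FISH channels before DAPI, starting with the least stable dye, which is often Cy5 or fluorescein.
- If fading is still rapid, remount in fresh antifade suited to your dyes, and let hardening mountants cure fully. For future probes, Alexa Fluor 488 or ATTO 647N will outlast fluorescein or Cy5, respectively.

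To check the new settings, take the same stack twice on a fresh field and compare spot intensities after subtracting background. A loss below about 10% is generally fine for counting and positions. If it is much greater, reduce the exposure or number of planes.

Exclude the bleached stacks, because their blank nuclei are not true negatives and software cannot restore spots that have disappeared. Image mutants and controls with the same routine, ideally with the slides coded, so that extra time spent on the mutant doesn't become an apparent phenotype. If too little unexposed material remains, you can often soak off the coverslip and rehybridize, although a fresh slide is better for precise 3D measurements.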